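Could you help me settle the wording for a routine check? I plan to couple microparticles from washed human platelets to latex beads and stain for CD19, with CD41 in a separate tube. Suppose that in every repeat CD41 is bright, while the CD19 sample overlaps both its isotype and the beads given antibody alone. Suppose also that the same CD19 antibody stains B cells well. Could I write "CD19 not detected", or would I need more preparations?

A bead becomes brighter when labelled antibody stays with it through the washes, whether that antibody is on its antigen or held some other way. This is why a rise above isotype can mislead. Particles from cells lacking an antigen can still stain, and a positive claim calls for identically prepared particles from at least two such cell types.

In the outcome you describe, CD19 does not rise above antibody-only beads at all. There is no apparent positive for extra negative preparations to expose, and they could not change your reading. Bright CD41 would show that platelet material reached the beads, while the B-cell staining would show that the CD19 reagent works.

Analyse the run in the ordinary way. Gate on single beads, keep the instrument settings fixed, and report median fluorescence for the CD19 sample, its isotype and antibody alone, with CD41 alongside. Avoid saying that the particles contain no CD19 whatsoever, since any assay has a detection limit.

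If the tubes look as you suppose, write "CD19 not detected" and make no further preparations.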